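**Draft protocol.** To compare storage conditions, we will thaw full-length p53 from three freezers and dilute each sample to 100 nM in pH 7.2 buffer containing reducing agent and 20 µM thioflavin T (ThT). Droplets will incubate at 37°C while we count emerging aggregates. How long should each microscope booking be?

**Comments.** The timing will be measured with an indicator in constant contact with the reaction. Indicators can change the activity they follow: strongly expressed calcium sensors make some mouse neurons more excitable, possibly by buffering calcium.

With p53 the shift is downward, probably because ThT binds assembling protein. Sparse counts could prolong your bookings and let poorly stored protein pass. Even 10 µM inhibits, whereas 1 µM shows single aggregates without significant effect, so settle the dose before the schedule.

1. Incubate reactions with 0, 0.5, 1, 5 and 10 µM ThT.
2. Equalise dye at the endpoint, then compare counts, areas and intensities.
3. Choose the lowest dose that permits live detection and matches growth without dye.
4. Pilot that dose for up to 72 hours, and book accordingly.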